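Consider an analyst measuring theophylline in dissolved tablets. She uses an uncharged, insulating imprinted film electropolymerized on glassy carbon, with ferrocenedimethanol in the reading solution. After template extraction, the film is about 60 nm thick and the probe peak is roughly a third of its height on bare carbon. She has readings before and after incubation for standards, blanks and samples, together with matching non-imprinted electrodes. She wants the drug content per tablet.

Convert each pair of readings to a fractional decrease, S = (I₀ − I)/I₀, where I₀ is the extracted film's peak and I is the peak after incubation. The ferrocenedimethanol data can be used as they stand.

A change of probe is needed when extraction leaves a film so thin and porous, typically several nanometres, that a fast probe reacts almost as it does on bare carbon. Binding then goes unseen, and for anionic films ferricyanide is the first alternative to try. Here the extracted film passes only a third of the bare current. It plainly still limits the reaction, so the analyst has no such reason to switch.

She plots S against the logarithm of standard concentration and fits the linear region to S = a + b log₁₀ C. Each sample within that region gives C = 10^((S − a)/b). Multiplying the molar concentration by the dilution factor, the volume used per tablet and the molar mass gives the drug content.

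The ordinary checks still apply. Blanks reveal drift, spiked samples test recovery, and the non-imprinted calibration indicates how much of the response is nonspecific.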